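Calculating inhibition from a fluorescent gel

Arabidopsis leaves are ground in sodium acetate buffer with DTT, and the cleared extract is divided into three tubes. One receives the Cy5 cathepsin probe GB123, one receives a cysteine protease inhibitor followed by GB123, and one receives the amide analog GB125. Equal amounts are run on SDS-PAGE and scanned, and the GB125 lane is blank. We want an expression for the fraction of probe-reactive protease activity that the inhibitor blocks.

Start by identifying what contributes fluorescence. After background subtraction, a lane contains F = P + A, where P is warhead-dependent labeling and A is warhead-independent labeling.

With serum-grown cells, A can be large, because non-quenched probes and their amide analogs label albumin, giving a 66 kDa band that survives SDS-PAGE. Leaf extract in this buffer contains no serum albumin, and the blank amide lane confirms that A is negligible.

Hence F = P, and the ordinary formula applies without correction: fraction inhibited = 1 − F(with inhibitor) / F(without inhibitor).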